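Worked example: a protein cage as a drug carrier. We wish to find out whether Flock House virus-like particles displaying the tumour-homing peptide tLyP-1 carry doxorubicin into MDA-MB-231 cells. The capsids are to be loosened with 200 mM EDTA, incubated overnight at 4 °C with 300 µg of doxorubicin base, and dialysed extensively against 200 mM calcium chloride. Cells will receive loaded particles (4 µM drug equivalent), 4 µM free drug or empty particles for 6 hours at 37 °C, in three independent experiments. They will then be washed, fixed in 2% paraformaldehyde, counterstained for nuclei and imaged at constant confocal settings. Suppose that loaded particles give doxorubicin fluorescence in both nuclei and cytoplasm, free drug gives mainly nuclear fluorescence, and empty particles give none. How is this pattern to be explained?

The pattern is best explained by the particles carrying doxorubicin into the cells. The cytoplasmic fluorescence represents drug still associated with internalised particles or held in the vesicles that took them up, and the nuclear fluorescence represents drug that has been released and has bound DNA.

Free doxorubicin crosses membranes and accumulates in the nucleus, where it intercalates, which accounts for the mainly nuclear signal in the free-drug control. A capsid roughly 30 nm across enters by endocytosis instead, so its cargo passes through cytoplasmic compartments first. At 6 hours we would expect to see both drug in transit and drug that has arrived. The dark empty-particle control shows that the capsid and peptide contribute no fluorescence themselves.

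Could the drug simply have leaked into the medium and diffused in? Extensive dialysis removes the unbound drug beforehand, and calcium restabilises the shells, although some release during incubation remains possible. However, anything that leaks is free doxorubicin, at no more than 4 µM, and should distribute like the free-drug control. If leakage were the whole explanation, both treatments would give mainly nuclear staining. It may contribute some nuclear signal, but it cannot account for the distinct cytoplasmic pool seen under identical fixation and imaging conditions.

We conclude that the tLyP-1 particles bring doxorubicin into MDA-MB-231 cells, with part of the drug still in the cytoplasm at 6 hours and part already in the nucleus.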